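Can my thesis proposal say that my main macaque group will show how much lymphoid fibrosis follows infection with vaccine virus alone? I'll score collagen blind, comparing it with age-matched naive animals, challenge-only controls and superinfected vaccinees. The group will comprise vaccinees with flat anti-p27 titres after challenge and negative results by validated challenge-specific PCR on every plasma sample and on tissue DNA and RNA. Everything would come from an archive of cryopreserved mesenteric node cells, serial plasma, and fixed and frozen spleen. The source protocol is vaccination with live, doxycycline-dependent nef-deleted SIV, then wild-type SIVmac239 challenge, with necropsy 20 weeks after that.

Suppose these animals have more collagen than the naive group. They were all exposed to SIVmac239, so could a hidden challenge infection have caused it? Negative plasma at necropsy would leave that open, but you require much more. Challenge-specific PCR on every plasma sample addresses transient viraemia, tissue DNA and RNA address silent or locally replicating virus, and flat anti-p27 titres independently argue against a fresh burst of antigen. Now suppose the challenge virus infected some tissue and was brought under control within weeks. Plasma could stay negative, titres could stay flat, and the pieces sampled at necropsy could hold nothing detectable. That animal would enter your group having had two infections. What would distinguish it? It would have met the part of Nef that the vaccine lacks, and its T cells might remember.

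That makes hidden infection possible without telling us whether it happens. The reason to take it seriously is empirical: PCR-negative vaccinees can have Nef-specific T cells, or Nef protein in the spleen, months after challenge. Support for this is slender, and I cannot say whether such infections add collagen, but your sentence assumes that they never occurred.

No, do not claim vaccine virus alone from these criteria. Propose testing your cryopreserved node cells against Nef peptides unique to the challenge virus and staining the fixed spleen for wild-type Nef, with your naive and challenge-only animals as references. Score animals with either trace as a separate group, and describe the remainder as vaccinees with no evidence of challenge infection.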